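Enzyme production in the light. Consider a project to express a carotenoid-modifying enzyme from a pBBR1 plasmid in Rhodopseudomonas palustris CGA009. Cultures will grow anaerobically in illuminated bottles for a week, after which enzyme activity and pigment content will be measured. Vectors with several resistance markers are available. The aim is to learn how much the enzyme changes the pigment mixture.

A small pigment change is interpretable only if the cells kept the gene. In aerobic CGA009, kanamycin permits growth with less than one pBBR1-lacZ or RSF1010-mRFP plasmid per chromosome, although it maintains pBBR1-mRFP well. Gentamicin sulfate at 300 µg/mL gives the affected constructs several to tens of copies. That benefit has not been established for phototrophic growth or this enzyme, which is no reason to trust kanamycin.

Begin with a gentamicin marker at that dose, and test the production plasmid itself. A fluorescent substitute cannot stand in for it, and an antibiotic that stops wild type quickly can still maintain plasmids poorly.

Grow three independent transformants in illuminated bottles for the full week. Measure enzyme activity, and use qPCR on total DNA to divide marker copies by chromosomal dxs copies. Include wild type and gentamicin-marked pBBR1-mRFP as controls. A ratio below one shows poor maintenance without explaining it; in that event, try integration into the native plasmid pRPA. If every clone has several copies and consistent activity, proceed to the pigment comparison.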